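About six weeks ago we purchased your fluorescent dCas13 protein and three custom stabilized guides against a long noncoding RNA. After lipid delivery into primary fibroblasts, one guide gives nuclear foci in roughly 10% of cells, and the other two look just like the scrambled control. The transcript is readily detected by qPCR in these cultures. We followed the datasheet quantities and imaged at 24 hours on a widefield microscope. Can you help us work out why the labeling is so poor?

The likeliest explanation is that too few fluorescent complexes bind each transcript to stand out from background, probably compounded by inefficient delivery. A guide that binds once per RNA generally reveals only places where many transcripts cluster, and qPCR can readily detect an RNA present at just a few copies per cell. Your one positive guide may recognize a repeat or a more accessible site.

Start by counting cells with diffuse nuclear fluorescence in your existing images. If only about 10% have it, and these are the cells with foci, delivery is the main limit. Primary fibroblasts transfect poorly, and cytoplasmic puncta usually indicate complex trapped in endosomes. Try electroporation with a fibroblast program, starting around 1 µM complex preassembled with a twofold molar excess of guide. Image at 4, 8 and 24 hours, since the signal may peak earlier than you looked.

If most nuclei are fluorescent but lack foci, try threefold and tenfold less complex to reduce background. Pool the three guides, and collect z-stacks with a 60× or 100× oil objective, using confocal imaging or deconvolution if available. Include a validated guide against NEAT1 alongside the scrambled control. Good NEAT1 labeling would show that the protein, delivery and imaging work, leaving the target or guide design as the problem.

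The most informative independent check is smFISH for your transcript. Foci in only about 10% of cells would mean your working guide may be reporting the biology correctly. Bright foci in most cells would justify screening more guides against repeats or accessible regions of the expressed isoform. Scattered single molecules would call for a much larger guide pool or MS2 tagging, or simply smFISH if you don't need live imaging.

If you do reorder and your guides are modified on the direct repeat, include a version of the working guide modified only at its spacer end (5′ for PspCas13b, 3′ for RfxCas13d) for comparison. A dye on the repeat may hinder recognition by the protein, though stabilizing chemistry alone may be harmless.

If the positive control also fails despite good nuclear delivery, please send us the lot numbers, storage history and a few raw images so that we can investigate the reagents.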